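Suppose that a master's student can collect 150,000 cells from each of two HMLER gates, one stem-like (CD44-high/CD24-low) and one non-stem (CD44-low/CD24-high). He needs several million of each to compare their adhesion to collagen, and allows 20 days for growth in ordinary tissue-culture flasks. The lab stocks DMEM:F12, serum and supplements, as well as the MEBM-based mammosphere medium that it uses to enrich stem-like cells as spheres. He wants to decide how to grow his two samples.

Question 1. Which medium should be his first choice, and why?

He should choose complete medium with 10% serum, in which both attached fractions hold their phenotypes for about a month. In mammosphere medium, the attached stem-like culture acquires epithelial-looking CD44-low/CD24-high cells within two weeks, and the non-stem fraction dies. That would ruin the adhesion comparison before day 20. The complete recipe is DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin, with 1 µg/mL puromycin for resistant lines only.

Question 2. Why is enrichment in spheres a poor guide to what will happen in his flasks?

When unsorted cells grow in suspension, non-stem cells survive poorly and only stem-like cells divide, so the stem-like share goes up. This does not show that the medium keeps a purified, attached population pure. He also needs the non-stem cells alive, because they make up half of his experiment.

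Question 3. How should he confirm the choice and act on the outcome?

Labs differ in their results, and the advice comes from limited work, so he needs his own comparison even though he uses HMLER. He should sort to high purity (above 99.5% works) and record the fresh cells' viability, morphology and CD44/CD24 profiles. He then grows each fraction attached for 14 days in complete medium and in any rival medium, and repeats those observations. Stem-like cells should still be mesenchymal and CD24-low, and non-stem cells epithelial and CD24-high.

On the day of the adhesion assay, he rechecks the markers against parental cells. Rising CD24 or epithelial islands in the stem-like flask call for a look at the medium before another sort. He should commit to complete medium if both fractions stay alive and distinct in it, and measure adhesion soon after sorting if no medium manages that.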